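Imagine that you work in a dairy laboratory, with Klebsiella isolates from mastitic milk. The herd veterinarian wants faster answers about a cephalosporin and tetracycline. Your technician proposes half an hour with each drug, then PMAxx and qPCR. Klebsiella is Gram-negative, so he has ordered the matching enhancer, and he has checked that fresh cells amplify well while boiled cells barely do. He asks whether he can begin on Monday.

Ask him which tube shows that a resistant cell still amplifies after meeting the drug. He doesn't have one.

Here is why that matters. In E. coli, ampicillin followed by dye and enhancer can make resistant cells look as dead as boiled ones. Perhaps a stressed wall lets the dye through, though that explanation is untested. Fresh cells tolerate the enhancer, so you could pass your controls and recommend a useless drug. With tetracycline, things turn around, and you can need the enhancer to see susceptibility at all.

Does this carry over to Klebsiella, or to cephalosporins? That isn't established, and even the E. coli evidence is slim. So Monday's job is to find out. For each drug, take a known resistant and a known susceptible Klebsiella, treated and untreated. Split them three ways: without dye, with dye, and with dye and enhancer. Subtract the undyed Ct from each dyed Ct. You want the treated resistant strain to shift about as little as fresh cells, and the treated susceptible strain to shift clearly more.

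If a condition achieves that, keep those treated controls in every run and verify it by broth microdilution. If none does, stay with growth testing.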